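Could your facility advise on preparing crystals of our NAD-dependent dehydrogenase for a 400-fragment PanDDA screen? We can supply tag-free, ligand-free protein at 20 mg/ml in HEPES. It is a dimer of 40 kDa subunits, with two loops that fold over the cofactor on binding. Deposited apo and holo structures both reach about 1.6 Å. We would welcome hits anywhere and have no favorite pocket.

The preparation has to suit an analysis that recognizes hits only as outliers. Any harmless source of outliers gets counted too, and can dominate when true events are scarce. In human genomics, reads from ordinary 7SL genes resemble the Alu repeat and get reported as new insertions, distorting the short list of disrupted genes.

Your two loops are the likely impostors. With nothing to fold over, they can vary from crystal to crystal, and PanDDA would return a long list of protein movements with your ligands lost among them.

We therefore recommend holo crystals, although you welcome hits anywhere. Apo crystals can fail in this way even at 1.6 Å, and filling the NAD pocket costs little, since its ligands tend to be unselective. Add 5 mM NAD, a tenfold excess over your subunits, before setting drops, and leave out substrate. Send enough for about 40 solvent-only soaks and a few with fragments, so that we can check that the loops stay quiet before starting the library.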